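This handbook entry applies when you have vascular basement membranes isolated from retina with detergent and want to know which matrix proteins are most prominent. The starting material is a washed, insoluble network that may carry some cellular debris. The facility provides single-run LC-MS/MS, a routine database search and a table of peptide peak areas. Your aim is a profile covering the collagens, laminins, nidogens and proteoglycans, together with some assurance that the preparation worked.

1. Suspend membranes from two eyes in 150 µL PBS, add 50 µL bacterial collagenase at 1,000 U/mL, and incubate for 24 hours at 37°C. Reduce, alkylate and add trypsin overnight, because neither enzyme dissolves the material alone.
2. Confirm dissolution by centrifugation and microscopy, then desalt everything. Discarding the collagenase supernatant would lose released protein.
3. Inject 2 µg in triplicate and use an ordinary tryptic search. Replicates let you set your own tolerances.
4. Calculate shares as 100 × protein area / total matrix area, for chains and families. Omit cellular proteins because their carryover varies.
5. Expect collagen IV among the leaders, at roughly an eighth to a fifth of matrix signal, with α1 about twice α2. Writing it off because the search misses its helical fragments underestimates it severalfold. Its collagenase-resistant NC1 domains probably supply the signal, although this is untested.
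6. If collagen IV is faint, examine solubilization and NC1 peptides, because collagenase treatment alone does not make that outcome inevitable.

The expected range rests on limited evidence and describes signal, so do not report it as mass.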